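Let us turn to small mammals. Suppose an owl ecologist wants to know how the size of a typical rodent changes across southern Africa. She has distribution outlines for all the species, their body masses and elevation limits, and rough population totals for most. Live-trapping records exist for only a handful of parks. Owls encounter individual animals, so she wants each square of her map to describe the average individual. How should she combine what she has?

A quick map could show tiny rodents dominating places where they are actually scarce. You get that map by dividing each population by its range area and using the answer as a weight. A mouse that swarms in one district is then assumed to swarm everywhere it occurs.

She should begin by letting each species count once. She trims the outlines by elevation, lays them on an equal-area grid, adds the log masses in each square and divides by the number of species, including those without population totals.

Why can that describe individuals? If local commonness is unrelated to size, leaving it out causes no systematic shift. Badly guessed commonness, meanwhile, can pull the answer far off.

Now, this advice rests on winter birds, and rodents may differ. Within each park, she should correlate log abundance with log mass. Then she should regress both maps on means weighted by effort-corrected captures from widely separated, held-out parks. She should expect flattened gradients, and accept population weights only if R² and slope favor them for the same species.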